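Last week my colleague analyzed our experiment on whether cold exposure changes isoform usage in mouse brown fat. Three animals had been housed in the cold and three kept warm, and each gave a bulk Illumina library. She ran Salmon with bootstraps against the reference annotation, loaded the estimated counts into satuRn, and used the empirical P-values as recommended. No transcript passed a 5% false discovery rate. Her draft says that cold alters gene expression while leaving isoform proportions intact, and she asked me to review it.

Running satuRn and reading an empty table as a negative result is a common approach, but it fails at this sample size. With three to five animals per group, satuRn detects little even when switches are present. The draft's conclusion is unsupported.

Her input was correct, and she should keep raw estimated counts for any satuRn run. What she needs is the rewritten edgeR diffSplice, which is far more sensitive in small experiments and controls false discoveries. That test needs different input. Uncertainty about which isoform produced a read inflates count variance, and dividing by the bootstrap overdispersion restores roughly negative binomial behavior.

I recommend the following, with edgeR at least 4.6 and limma at least 3.64. The older diffSpliceDGE is not a substitute. Here `ids` gives each transcript's gene, and warm is the reference level.

```r
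catch <- catchSalmon(paths)
divided <- catch$counts / catch$annotation$Overdispersion
y <- DGEList(divided, genes=data.frame(GeneID=ids))
design <- model.matrix(~ housing)
y <- y[filterByExpr(y, design), , keep.lib.sizes=FALSE]
y <- normLibSizes(y)
fit <- glmQLFit(y, design)
ds <- diffSplice(fit, coef=2, geneid="GeneID")
topSplice(ds, test="t")
topSplice(ds, test="simes")
topSplice(ds, test="F")
```

The t-tests ask whether a transcript's log-fold-change differs from those of its gene's other transcripts. Among the gene tests, Simes suits a single changing isoform and F suits several.

The divided matrix also suits limma and gene-level DEXSeq. It should never go back into satuRn, whose rankings it worsens, and it will not cure DRIMSeq's excess false positives.

Support for this comes from the developers' own simulations, and findings elsewhere are mixed, so she should verify the correction on our mice. After division, ambiguous transcripts should settle onto the trend of biological coefficient of variation against abundance, with higher prior degrees of freedom. Histograms of t-test and F-test P-values should be level beyond a spike near zero. She can then rewrite the paragraph from the new results.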